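A malaria researcher would naturally assume that blocking the parasite's isoprenoid synthesis with fosmidomycin cuts off its supply of these lipids. But the parasite also salvages a substitute, probably geranylgeraniol, from plasma in the medium, so the drug looks less potent.

Likewise, Salmonella geneticists select for altered flagellar export with a reporter that gives ampicillin resistance once outside the cytoplasm. With the commonest mutant class blocked, many survivors export it through an altered general secretion channel. In both cases, the outcome continues by a route that the readout can't distinguish.

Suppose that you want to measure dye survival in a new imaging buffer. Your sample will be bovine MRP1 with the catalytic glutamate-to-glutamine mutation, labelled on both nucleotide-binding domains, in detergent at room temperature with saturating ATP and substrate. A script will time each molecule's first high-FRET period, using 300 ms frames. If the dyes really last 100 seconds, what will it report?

This design treats an event as impossible because its usual cause has been removed. If it has another cause, it will go on happening and be blamed on something else. Hydrolysis is the blocked route here, and reversal of closure takes the place of salvage or the second channel. Mutant MRP1 reopens that way after about 30 seconds, just as soon as wild type. The script will count openings as bleaching and report roughly 25 seconds, making the buffer look four times worse than it is.

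The mutation traps some transporters, such as TmrAB, but doesn't prolong closure in MRP1. Validate the sample as follows.

1. Prepare mutant, wild type, and wild type with 1 mM orthovanadate, keeping 5 mM Mg-ATP and substrate present.
2. Score irreversible signal loss separately from reversible FRET drops.
3. Measure closed occupancy and bleaching-corrected dwell time in each, since vanadate can also fail.
4. Accept a trap only if it clearly outlasts untreated wild type. Otherwise, estimate bleaching from closed segments, censoring each at opening.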